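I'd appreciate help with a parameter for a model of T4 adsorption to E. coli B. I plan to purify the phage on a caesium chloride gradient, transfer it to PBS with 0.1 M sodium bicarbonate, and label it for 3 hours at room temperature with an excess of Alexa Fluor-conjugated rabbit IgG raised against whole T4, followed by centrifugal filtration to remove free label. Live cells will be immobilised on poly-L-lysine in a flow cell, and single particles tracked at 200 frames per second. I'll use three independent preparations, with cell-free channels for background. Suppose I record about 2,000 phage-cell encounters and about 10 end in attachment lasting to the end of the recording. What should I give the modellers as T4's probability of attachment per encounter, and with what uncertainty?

Ten attachments in 2,000 encounters gives 0.005, with a 95% counting interval of roughly 0.002 to 0.009. The difficulty is what those particles are.

Dye on phage lysines could conceivably hinder binding, but your dye is on the antibody, and the antibody is the much larger problem. IgG raised against whole T4 normally neutralises it, binding the tail fibres and baseplate as well as the head. Three hours in excess should leave most particles unable to adsorb properly, and may cross-link some into clumps. Filtration won't remove bound IgG. Your rare attachments could therefore be incompletely blocked phages or nonspecific sticking, and all three preparations would share a downward bias of unknown size.

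Instead, label lightly with an Alexa Fluor NHS ester or a DNA stain, confirm that titre per particle and bulk adsorption rate match unlabelled phage, and repeat the tracking.

Give the modellers no value from this design. The 0.5% describes antibody-coated T4, could be far below the native probability, and cannot be corrected by widening its error bars.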